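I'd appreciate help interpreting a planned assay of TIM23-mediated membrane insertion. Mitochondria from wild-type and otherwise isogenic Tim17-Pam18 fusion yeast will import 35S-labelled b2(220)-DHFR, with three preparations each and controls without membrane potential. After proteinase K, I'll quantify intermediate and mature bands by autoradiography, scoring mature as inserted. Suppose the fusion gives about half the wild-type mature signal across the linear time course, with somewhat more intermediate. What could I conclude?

Let's imagine we reported an insertion defect and were wrong. Where could that happen? The matrix peptidase makes the intermediate, and the inner membrane protease, IMP, makes the mature form after lateral release. Our controls without potential validate import, but cannot see that second cut. An inserted but uncleaved reporter would be scored as a failure.

For that to explain our result, the fusion would have to roughly halve IMP processing. IMP is a separate enzyme whose genes we haven't touched, so we would need an indirect effect, whereas Pam18 is tethered directly to a subunit involved in lateral release. That makes an IMP defect much less likely. Normal processing of Cox2, an Imp1 substrate that bypasses TIM23, would be a useful confirmation.

Could we simply have less import overall? That should lower both bands, yet our intermediate rises. Precursor is reaching the matrix peptidase and being held up afterwards. Comparing mature signal with total protected signal, corrected for methionine content, will separate out any accompanying import loss.

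We can reasonably conclude that tethering Pam18 to Tim17 impairs lateral insertion of this reporter, roughly halving the rate at which inserted product appears. Whether the extra intermediate stalls in TIM23 or continues into the matrix remains open.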